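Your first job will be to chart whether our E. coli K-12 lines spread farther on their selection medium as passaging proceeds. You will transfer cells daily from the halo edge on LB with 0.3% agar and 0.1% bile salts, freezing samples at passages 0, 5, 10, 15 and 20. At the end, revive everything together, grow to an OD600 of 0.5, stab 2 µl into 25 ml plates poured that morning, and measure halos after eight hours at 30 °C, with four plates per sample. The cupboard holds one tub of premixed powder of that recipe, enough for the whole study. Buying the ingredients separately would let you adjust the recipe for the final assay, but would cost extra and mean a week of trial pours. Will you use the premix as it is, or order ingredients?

Let's see what we would want to adjust if we had separate ingredients. We might leave out the bile salts, because a larger halo could reflect better bile tolerance or faster growth as well as better swimming. But we have been asked whether the lines spread farther on their selection medium, and any of those routes counts. Changing the recipe would answer a different question.

We might also want stiffer agar, in case the late passages reach the rim and become indistinguishable. Assuming standard 90 mm dishes, though, eight hours at 30 °C is a fairly restrained assay for K-12, and we will have watched these lines spread daily long before we run it. Even unexpectedly fast lines could be handled by reading every plate earlier. If the ancestor barely moves, that is still a valid baseline, so we have no need for softer agar either.

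Could passage 0 and passage 20 differ on assay day for reasons other than passaging? They will have spent different times in the freezer, but we revive them together and grow them to the same optical density, which should remove differences in recovery and growth phase. Soft agar is sensitive to depth and drying, but all our plates hold 25 ml and are poured that morning. Any ageing of the powder reaches every sample equally, because the whole comparison happens in one session. Four plates per sample will show us the remaining plate variation.

That leaves nothing for the extra money and week of trial pours to fix. One tub also gives us the same lots of agar and bile salts for selection and measurement, which is useful because both vary between batches. We can be confident in using the premix as it is.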